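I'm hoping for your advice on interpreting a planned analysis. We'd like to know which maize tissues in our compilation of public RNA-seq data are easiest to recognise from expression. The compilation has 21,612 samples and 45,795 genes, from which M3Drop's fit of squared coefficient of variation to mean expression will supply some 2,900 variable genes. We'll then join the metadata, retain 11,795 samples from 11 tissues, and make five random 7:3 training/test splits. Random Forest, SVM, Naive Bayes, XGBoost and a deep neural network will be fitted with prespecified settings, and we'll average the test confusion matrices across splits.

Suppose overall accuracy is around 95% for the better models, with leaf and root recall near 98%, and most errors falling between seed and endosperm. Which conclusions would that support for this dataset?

The first consideration is whether the test samples have an advantage over unseen ones. They contribute to gene selection, but the filter uses only means and variances, without tissue labels. With over 21,000 samples, withholding roughly 3,500 test samples would mainly exchange genes near the cutoff. Any inflation should be far too small to explain 95% accuracy or reorder clearly separated tissues.

Random splitting also puts samples from the same project on both sides, so shared protocols and genotypes can help recognition. That help need not cancel across tissues, since a tissue drawn from a few projects may benefit most. It would matter for predicting performance on new studies, but the question here concerns this compilation. It is also an unlikely explanation for the main pattern, because leaf and root have large, distinctive expression programmes, whereas project signatures would not naturally concentrate errors between anatomically overlapping tissues.

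That overlap explains the confusion well. Whole maize seed contains endosperm, often as most of its mass, so samples with those two labels can share much of their RNA.

The results would support concluding that the tissue labels in this dataset are highly recoverable from expression, that leaf and root are among the most reliably recognised, and that seed and endosperm are the main confusable pair. Precision from the same matrices will show whether high recall partly reflects overprediction of large classes. The 95% figure should be reported as accuracy within the compilation, with the seed–endosperm errors most plausibly attributed to shared tissue content and overlapping labels.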